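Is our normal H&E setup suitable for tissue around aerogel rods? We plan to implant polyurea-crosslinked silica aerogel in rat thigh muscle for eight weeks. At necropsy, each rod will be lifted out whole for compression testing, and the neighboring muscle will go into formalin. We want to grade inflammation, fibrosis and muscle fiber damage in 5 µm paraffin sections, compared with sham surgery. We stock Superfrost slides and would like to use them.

Grades like these come from host tissue that is fixed, embedded, sliced and carried through the stains on a slide. The slide has to retain whatever was in the block and is needed for the score. In your case, that is muscle and connective tissue, which Superfrost slides routinely hold.

There is a slide problem with this aerogel when it is sectioned in place. It adheres poorly to Superfrost, silane and poly-L-lysine, and readily detaches early in H&E staining. The resulting space can be mistaken for degraded implant, so people who need to see the material should mount it on egg albumin-coated glass.

Your rods, however, go off for compression testing before the muscle is fixed. There will be no rod in the block to lose, and none of your grades depends on seeing one. You can follow the normal procedure.

1. Record where each rod lay, and mark the side of the muscle that faced it so that you can orient the sample.
2. Take tissue from the matching location in the sham animals.
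3. Fix in formalin, process to paraffin and embed with a consistent orientation.
4. Cut at 5 µm, collect on Superfrost and dry the slides as you normally do.
5. Stain both groups together with routine H&E, and coverslip.
6. Have a reader grade coded slides for inflammation, fibrosis and fiber damage, using criteria set beforehand and comparable fields in each animal. Skip places torn during dissection, as you would in any specimen.

If a section includes the channel where the rod sat, that space is simply the result of your taking it out. Your information about the material will come from the retrieved rods and their compression tests.

Go ahead with the Superfrost slides you already stock.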